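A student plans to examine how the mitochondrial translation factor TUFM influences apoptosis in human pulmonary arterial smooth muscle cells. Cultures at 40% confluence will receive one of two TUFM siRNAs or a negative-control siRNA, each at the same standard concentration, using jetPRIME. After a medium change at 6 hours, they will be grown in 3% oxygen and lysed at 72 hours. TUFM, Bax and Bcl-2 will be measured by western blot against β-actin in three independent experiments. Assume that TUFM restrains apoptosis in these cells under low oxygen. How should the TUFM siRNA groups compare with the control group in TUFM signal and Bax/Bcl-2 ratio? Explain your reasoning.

The siRNAs should degrade TUFM mRNA, after which existing protein is lost through turnover and cell division. If TUFM restrains apoptosis under low oxygen, removing it should tilt the cells towards death. Because TUFM supports mitochondrial translation, the mitochondrial pathway, in which Bax promotes outer-membrane permeabilisation and Bcl-2 opposes it, is the natural place to look.

One concern is that transfection itself could stress the cells and shift TUFM or the apoptotic proteins. However, the negative control receives the same reagent, RNA concentration, medium change and oxygen exposure, so that shift is shared. To mislead you, the stress would have to differ substantially between sequences, or be severe enough to mask any further response. Neither is likely with a standard dose removed after six hours, and agreement between two different TUFM siRNAs would make a sequence-specific artefact unlikely.

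I would also consider whether the protein has time to fall, since mitochondrial proteins can be long-lived. Cells starting at 40% confluence have room to divide, and roughly one or two doublings over 72 hours would dilute the existing pool two- to fourfold even before degradation. Slower growth would make depletion less complete, but should still leave it visible, and the TUFM blot checks this directly.

Both TUFM siRNA groups should therefore show a lower TUFM/β-actin signal and a higher Bax/Bcl-2 ratio than the negative-control group. The ratio could rise through more Bax, less Bcl-2 or both, and the more effective siRNA will probably give the larger increase, although its size cannot be predicted. That result would fit TUFM restraining apoptosis at 3% oxygen. The ratio indicates a pro-apoptotic shift, so a claim that more cells actually die would need a readout such as cleaved caspase-3 or annexin V.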